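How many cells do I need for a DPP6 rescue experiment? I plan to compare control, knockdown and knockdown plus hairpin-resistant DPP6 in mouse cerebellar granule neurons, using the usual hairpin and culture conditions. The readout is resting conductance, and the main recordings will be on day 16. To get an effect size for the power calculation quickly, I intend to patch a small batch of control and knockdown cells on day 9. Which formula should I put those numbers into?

Change the pilot's age before doing any arithmetic. In these neurons, DPP6 knockdown has a much smaller effect on resting conductance at 8–10 days than at around two weeks. Even with perfectly matched controls, a day 9 pilot will understate the difference available for rescue on day 16. That could make a feasible experiment look unaffordable, because sample size depends on the inverse square of the difference. At equal variability, using half the true difference quadruples the calculated number of cells.

Record about ten control and ten knockdown cells on day 16 instead. This is inside the 14–18 day period when the knockdown has a strong effect. Take the pooled standard deviation, s, and choose the smallest recovery you care about, d, such as half the measured gap. For 80% power at a two-sided 5% significance level, you need roughly n = 16s²/d² independent cells per group. Spread them across several preparations, allowing extra for variation between cultures.

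Schedule the pilot for day 16 and size the rescue from those recordings.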